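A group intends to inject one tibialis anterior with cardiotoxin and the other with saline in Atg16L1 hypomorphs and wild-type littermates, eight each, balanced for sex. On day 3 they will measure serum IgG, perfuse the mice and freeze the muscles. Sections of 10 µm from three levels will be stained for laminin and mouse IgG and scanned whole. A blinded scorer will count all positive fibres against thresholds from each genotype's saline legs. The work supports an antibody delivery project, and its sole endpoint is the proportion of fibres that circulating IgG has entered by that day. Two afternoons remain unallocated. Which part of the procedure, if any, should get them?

An IgG molecule circulating when the cardiotoxin goes in soon leaks from inflamed vessels into the muscle. It stays outside intact fibres and enters those whose membranes have failed. Over the next three days, macrophages invade the damaged fibres and begin clearing them. Reduced Atg16L1 could alter membrane repair, inflammation or clearance, so a difference in positive fibres could have several causes. That would bother me if the group were claiming a mechanism, but for delivery they need to know how many of the fibres present on day 3 have admitted antibody, and the stain reads that directly.

Might the molecule be more plentiful in one genotype? It might, but serum IgG is already being measured, and thresholds from each genotype's saline legs accommodate differences in background. The saline needle will wound a few fibres too, though a narrow track of bright profiles is readily distinguished from the intact majority that defines background.

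At harvest, perfusion flushes the IgG remaining in vessels, while that held within damaged fibres largely stays put. During dissection, some interstitial antibody could reach freshly cut fibre ends, but it would diffuse only a short distance in the minutes before freezing, and saline legs undergo the same handling. When a section thaws onto its slide, every fibre is open and a little IgG could spread or wash away. Again, the control sections capture that background, and necrotic fibres ordinarily retain a strong signal through staining. The usual nuisance of anti-mouse reagents binding endogenous immunoglobulin is here the intended measurement.

Finally, the fibre becomes a count. Its basal lamina generally survives cardiotoxin, so laminin still separates its interior from the interstitium. Patchy injury could mislead someone choosing fields, but whole sections at three levels, scored blind, remove that choice. Littermates and balanced sexes cover the obvious differences between animals.

I find no step where extra work is likely to change the answer to this narrow question. None of the procedure needs the two afternoons, and the group should run it as planned.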